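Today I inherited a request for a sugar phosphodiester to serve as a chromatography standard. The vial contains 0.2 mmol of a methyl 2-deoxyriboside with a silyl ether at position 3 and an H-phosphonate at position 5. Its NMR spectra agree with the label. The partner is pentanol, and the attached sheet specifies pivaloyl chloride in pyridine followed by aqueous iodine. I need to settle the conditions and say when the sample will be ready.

A hasty plan would treat every silylated deoxypentose as incompatible with pyridine and spend a day on a coupling that needs minutes. What matters is where the phosphorus sits. If it is attached through the anomeric oxygen of a reactive sugar, activation creates a good leaving group, and pyridine can take its place to give an N-glycosyl pyridinium salt. For such a compound I would run both coupling and oxidation in 2,6-lutidine.

My compound has its H-phosphonate at position 5. The anomeric centre is a methyl glycoside, which these reagents will not activate. There is no anomeric phosphorus group to lose, so I will follow the sheet.

I will dry the salt by co-evaporation, dissolve it with pentanol in dry pyridine and add the pivaloyl chloride. After a few minutes I will check an aliquot by ³¹P NMR, then oxidise with iodine in wet pyridine. A thiosulfate quench, extraction and a column containing triethylamine should furnish the salt. I will tell the requester to expect it tomorrow, once I have checked the final spectra.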